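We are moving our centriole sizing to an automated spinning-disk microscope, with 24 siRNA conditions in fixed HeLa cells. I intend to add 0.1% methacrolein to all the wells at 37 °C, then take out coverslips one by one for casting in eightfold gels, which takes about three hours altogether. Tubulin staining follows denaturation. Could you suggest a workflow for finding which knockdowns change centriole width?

Your schedule would make casting order look like a phenotype. Prolonged methacrolein exposure restricts centriole expansion even though the gel swells normally, so expect rings roughly 15% narrower by 20 minutes and a third narrower in the last wells. Stagger small batches so that every coverslip gets the same 7–10 minutes, then drain at once and give three 5-minute PBS washes before casting. This window has had little testing, so include early and late controls. Their expanded diameter divided by the marker's independently known native diameter should equal the gel factor.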